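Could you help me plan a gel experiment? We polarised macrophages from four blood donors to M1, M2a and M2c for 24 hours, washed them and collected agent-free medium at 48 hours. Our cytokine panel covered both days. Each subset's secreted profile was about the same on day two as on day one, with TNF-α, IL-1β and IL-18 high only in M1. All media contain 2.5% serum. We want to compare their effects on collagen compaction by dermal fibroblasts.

Most people would put the day-two media straight onto the gels, and here that is the right choice. It misleads when the M1 cytokines come in a brief early burst that is discarded with the polarising medium. In that case, you would need to rebuild the early secretions from recombinant proteins. Your panel shows that the distinguishing cytokines are still present after the wash, so you can use the media you have.

1. Cast gels with equal fibroblast numbers, let them polymerise and record their starting areas.
2. Apply each donor's three day-two media to replicate gels. Include plain medium, keeping serum at 2.5% throughout.
3. Take images after 24, 48 and 72 hours, since differences may emerge late.
4. Work out percentage compaction as 100 × (1 − area/initial area).
5. Average the replicate gels and compare subsets within donors, treating the donor as the independent unit.

If the subsets give similar compaction, report that with confidence intervals. It would be a fair result for these media under your assay conditions.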